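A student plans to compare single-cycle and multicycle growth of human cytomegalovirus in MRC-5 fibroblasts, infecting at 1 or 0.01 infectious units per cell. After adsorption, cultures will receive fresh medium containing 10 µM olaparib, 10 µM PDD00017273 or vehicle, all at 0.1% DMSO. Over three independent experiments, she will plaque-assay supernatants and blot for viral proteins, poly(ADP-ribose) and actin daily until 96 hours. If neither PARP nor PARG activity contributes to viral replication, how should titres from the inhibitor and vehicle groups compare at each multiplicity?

Consider what the fibroblast experiences. Virus enters before the drug arrives, so adsorption is matched, and the cell then spends four days with altered poly(ADP-ribose) turnover. Could that kill it and lower yield nonspecifically? DMSO at 0.1% is well tolerated and shared by all groups. Both inhibitors mainly harm cells that are copying their DNA, especially repair-deficient ones. MRC-5 cells are repair-proficient, largely rest at confluence, and mostly stop host DNA synthesis once infected. Even a twofold drop in titre would need substantial cell loss or sickness, which is unlikely here. A parallel viability count would confirm this better than equally loaded actin.

The infected cell also works slowly, releasing progeny from roughly 48 to 72 hours. At a multiplicity of 0.01, its newly infected neighbours will have released little by 96 hours. This limits sensitivity to spread, but does so equally in every group.

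Titres should therefore be indistinguishable between either inhibitor and vehicle at each multiplicity, with much lower absolute yields at 0.01. Poly(ADP-ribose) should still fall with olaparib and rise with PDD00017273, showing that the drugs acted. To capture true multicycle growth, extend the low-multiplicity arm to about 10 to 12 days, replenishing the drugs.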